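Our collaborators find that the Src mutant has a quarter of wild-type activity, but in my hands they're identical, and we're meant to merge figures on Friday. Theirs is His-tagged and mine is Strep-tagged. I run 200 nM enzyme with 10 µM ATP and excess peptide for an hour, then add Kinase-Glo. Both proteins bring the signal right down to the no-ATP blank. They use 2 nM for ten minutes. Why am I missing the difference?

Your reaction is running to completion. Kinase-Glo measures remaining ATP, and reaching the no-ATP blank means both proteins have used it all. At 200 nM enzyme and 10 µM ATP, each molecule needs only 50 turnovers in an hour, which Src at a quarter of its normal activity can easily manage. With 100 times their enzyme for six times as long, you would miss even a much larger defect, so your result doesn't contradict theirs.

Run twofold dilutions of both proteins from about 20 nM down to 0.15 nM for ten minutes, matching their ATP, peptide, buffer and temperature if you can. Dilute into buffer containing 0.1 mg/mL BSA or 0.01% Brij-35 so the enzyme isn't lost to the plastic, and include no-enzyme and no-peptide controls. Then choose a concentration in the proportional range and compare slopes over 0, 5, 10, 15 and 20 minutes in triplicate. Staggering the starts lets you add the reagent to every well together. This should fit into a day.

Ideally you want no more than 10 to 20% of the ATP consumed, which is a small drop to measure with Kinase-Glo. ADP-Glo is much better at low conversion if you can borrow some. Otherwise, compare the enzyme concentrations needed to consume half the ATP. If your collaborators are right, the mutant will need about four times as much. Should the time courses show a lag, preincubate both proteins with ATP, since Src activates by autophosphorylation, and ask whether they do the same.

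The tags are an unlikely explanation. Only if the proteins still match under linear conditions would I swap aliquots between labs, check concentrations on one gel and blot for activation loop phosphorylation.

For Friday, leave out the one-hour data and plot the new rates as a percentage of each lab's own wild type. Ask for their exact protocol today so that you only have to repeat this once.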